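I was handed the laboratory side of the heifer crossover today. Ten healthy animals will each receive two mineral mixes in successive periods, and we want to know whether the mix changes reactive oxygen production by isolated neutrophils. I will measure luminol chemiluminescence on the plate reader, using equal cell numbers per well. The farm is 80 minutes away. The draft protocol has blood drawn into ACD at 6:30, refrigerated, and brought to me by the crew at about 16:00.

That gives me blood more than nine hours old. Using a plate reader changes nothing about what happens in the tube, where neutrophils enter apoptosis despite cold and ACD. I should expect upwards of a fifth to be dead or dying, and a weaker burst. I would count many of them into my wells as healthy, since early apoptotic cells exclude trypan blue. The crossover cannot rescue this, because both diets would be judged on deteriorated cells.

I need to begin isolating by 9:30, three hours after the first draw. Subtracting 80 minutes of driving, 20 for packing and handover, and 30 spare leaves 50 minutes for bleeding. I will request a driver who leaves by 7:30 with the packed tubes. I will also log each delay and keep it alike across diets and periods.

The evidence behind three hours is thin, so I will first compare paired tubes processed immediately and at my longest delay. I will check luminescence and borrow a cytometer to see whether each preparation has at least 80% of its neutrophils negative for both annexin V and propidium iodide.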